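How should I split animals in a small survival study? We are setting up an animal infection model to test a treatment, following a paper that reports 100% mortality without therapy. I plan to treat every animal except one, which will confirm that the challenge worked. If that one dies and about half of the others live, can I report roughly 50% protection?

No. An inactive treatment readily gives that pattern if half of untreated animals survive, since your single control then dies on a coin toss.

Published lethality can fail to hold. African green monkeys sometimes survive Nipah virus (Malaysia strain) untreated, after a challenge reported to kill them all. How often that happens in other models isn't established, but the arithmetic applies to yours.

Look up how many untreated animals in the paper faced conditions comparable to yours. If all n died, the one-sided 95% upper confidence limit on survival is 1 − 0.05^(1/n). That is 95% for one animal and about 63% for three.

A small control group becomes defensible once many recent untreated animals have consistently died in your own setup. You are just starting, so choose group sizes by a power calculation that includes plausible nonzero control survival. Run both groups together, with identical endpoints and follow-up. Any control that survives with confirmed infection tells you the model isn't uniformly lethal in your hands. Report the survival difference between the groups as your measure of protection.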